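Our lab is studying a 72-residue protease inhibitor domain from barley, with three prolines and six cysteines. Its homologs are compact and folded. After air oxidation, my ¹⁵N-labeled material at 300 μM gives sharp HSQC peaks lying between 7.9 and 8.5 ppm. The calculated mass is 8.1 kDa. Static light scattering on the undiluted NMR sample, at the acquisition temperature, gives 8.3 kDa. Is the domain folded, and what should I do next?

A hasty verdict of "unfolded" can condemn a good preparation when folded molecules have aggregated. Their rigid cores become too broad to see, leaving only flexible residues in the middle of the spectrum. That possibility calls for another HSQC at about 20 μM with up to about 10 mM CHAPS. Your scattering measurement, however, gives the monomer mass in the very sample that produced the spectrum. There are no large particles concealing a core, so you can skip dilution and detergent. Treat this material as unfolded and look for the reason.

1. Confirm the identity of the chain by intact mass, allowing for the isotope label. Each disulfide removes about 2 Da, so the fully oxidized form should be about 6 Da lighter than the reduced form.
2. Measure free thiols with Ellman's reagent to see whether oxidation finished.
3. Look for scrambling, the leading suspect after air oxidation. Six cysteines can form three disulfides in 15 ways, all with the same mass. Check for multiple species by reverse-phase HPLC, and map the linkages by digestion without reduction followed by mass spectrometry.
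4. If the pairing is incomplete or mixed, reduce and denature the protein, remove the reductant, and refold in a buffer that permits disulfide exchange. A reasonable starting point is 1 mM reduced and 0.1 mM oxidized glutathione near pH 8.
5. Check whether the homologs need a metal or another cofactor, and supply it if so.
6. Compare your termini with a family alignment. Extend the construct if it cuts into a conserved structural element or omits a cysteine's partner.
7. Record an HSQC of each promising product. Success should give well-spread signals approaching 72 − 3 − 1 = 68 backbone peaks. Then confirm that the protein inhibits its target protease.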